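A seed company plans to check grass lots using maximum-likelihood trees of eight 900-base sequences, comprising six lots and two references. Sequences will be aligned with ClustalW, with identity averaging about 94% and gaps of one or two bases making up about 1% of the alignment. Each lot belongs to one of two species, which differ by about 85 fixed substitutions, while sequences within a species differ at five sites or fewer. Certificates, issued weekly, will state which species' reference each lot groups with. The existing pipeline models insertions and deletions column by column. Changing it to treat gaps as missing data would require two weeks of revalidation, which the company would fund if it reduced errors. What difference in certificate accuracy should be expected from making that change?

I'll start with the size of the signal. The species differ at about 85 fixed sites, while a lot differs from its own reference at five or fewer. Gaps occupy about 1% of the alignment, so I have roughly 0.01 × 900 = 9 gapped columns to consider.

My first concern is that modeling gaps column by column counts a two-base deletion as two events, although it probably happened once. That can distort branch lengths and inflate support. But even if all nine columns favored the wrong reference, they would face about 85 substitutions favoring the right one. Each would need around nine times the weight of a substitution, since 85/9 is about 9.4, and they would all have to mislead together. Real indels fixed between the species would instead support the correct assignment.

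Could a lot and its reference differ in ways unrelated to species? If they were sequenced separately, a lot might carry homopolymer length errors that its reference lacks. Those would already be among the few gaps described, though, and would mostly lengthen that lot's own branch rather than pull it toward the other species.

I also wonder about ClustalW misplacing gaps. At 94% identity, with gaps of only one or two bases, ambiguity should be local and could disturb only a few diagnostic sites. Both treatments would inherit the same alignment anyway. Divergence this shallow also gives saturation and long-branch attraction little room to operate.

A third species or a hybrid could make a two-reference tree misleading, but each lot is stated to belong to one of the two species. Gap handling might rearrange nearly identical lots within a species, but the certificates don't report those relationships.

I therefore expect no practical difference in certificate accuracy, and I am highly confident of that. I would keep the existing pipeline and skip the two weeks of revalidation.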